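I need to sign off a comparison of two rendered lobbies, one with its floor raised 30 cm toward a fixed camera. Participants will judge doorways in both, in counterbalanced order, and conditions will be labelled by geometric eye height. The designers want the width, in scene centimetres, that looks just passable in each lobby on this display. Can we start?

Practice is the obvious concern, but counterbalancing spreads it across both lobbies.

What catches my attention is a computed quantity describing someone's viewpoint, since experience can diverge from computation. Perceived eye level may miss the vanishing point and ride up with the floor. In a test of scaling, that can inflate the geometric ratio, so I'd measure everyone's subjective eye height per scene and give both ratios.

To do that damage, though, eye height has to enter the calculation, and here it only names the conditions. The designers want widths in these very scenes. Eye level may well shift, but whatever that does to passability is already included in the widths we measure.

We can run as written. I'll fit each person's thresholds and report centimetres, with confidence intervals, for each lobby.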